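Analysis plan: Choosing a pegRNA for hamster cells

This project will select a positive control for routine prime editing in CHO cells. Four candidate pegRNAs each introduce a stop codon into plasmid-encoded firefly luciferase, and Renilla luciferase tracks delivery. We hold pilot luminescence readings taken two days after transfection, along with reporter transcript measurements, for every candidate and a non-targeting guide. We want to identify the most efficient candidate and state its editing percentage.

Candidates will be ranked by sequencing. A nickase brought to a reporter can depress protein output without editing it, even when transcript levels hold steady. A non-targeting guide misses this effect, so the pilot readings may overstate efficiency.

Each replicate will include editor with the non-targeting guide (N), editor with each candidate (P), and Cas9 H840A lacking reverse transcriptase with each candidate (K). Any second nicking guide will appear in both P and K. DNA and lysate will be collected together at about 48 hours.

The primary endpoint will be amplicon reads carrying exactly the intended edit divided by all aligned reads. Indels will be tabulated separately.

Secondary endpoints will use firefly-to-Renilla ratios to calculate total loss, 1 − P/N, background, 1 − K/N, and editing-associated loss, roughly 1 − P/K. That last expression is unvalidated. It assumes multiplying effects, equal background from both enzymes, and no light from edited copies. We will compare it with sequencing across replicates and quote sequencing wherever they conflict.

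Background in CHO cells cannot be inferred from other systems, so no borrowed correction factor will be applied.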